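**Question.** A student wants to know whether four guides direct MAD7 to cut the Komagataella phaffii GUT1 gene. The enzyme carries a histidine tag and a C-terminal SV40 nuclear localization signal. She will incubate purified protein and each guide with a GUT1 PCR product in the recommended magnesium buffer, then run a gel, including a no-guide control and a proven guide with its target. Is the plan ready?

**Model answer.** An enzyme with an unverified targeting signal can seem inactive if the cell fails to carry it to its substrate. That is one untested explanation, alongside toxic nuclear excess, for why SV40-tagged MAD7 often edits living K. phaffii poorly, and why the host's Set7 signal can help so much. Editing in that yeast calls for screening signal and coding sequence together.

Such a failure, however, requires a barrier between enzyme and substrate. Here purified protein and DNA share one solution. There is no nuclear envelope to cross, so the signal's performance in transport cannot affect the gel.

The plan is ready. She should assemble each guide with the enzyme as it is, incubate with the DNA, and look for fragments of the predicted sizes alongside her controls.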